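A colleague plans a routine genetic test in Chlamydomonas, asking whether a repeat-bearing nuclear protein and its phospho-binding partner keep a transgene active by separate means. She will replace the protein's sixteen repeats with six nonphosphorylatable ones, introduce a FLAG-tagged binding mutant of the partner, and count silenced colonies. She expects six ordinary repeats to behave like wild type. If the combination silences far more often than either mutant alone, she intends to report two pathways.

A high silencing frequency in a combined mutant arises from all the changes it carries, including any that are invisible alone. Her strain would have lost ten repeats as well as phosphorylation and partner binding, so it should be read as a triple mutant.

This matters in fission yeast. Spt5-T1A with tagged Prf1-R227A silences a reporter in about three quarters of colonies on a short array, but resembles the singles at native length. Shortening causes that difference even though the short, unsubstituted control looks normal. Her algal proteins need not behave likewise, but her planned control could not reveal it if they did. I recommend the following revision.

First, and most importantly, she should synthesize all sixteen repeats with the blocking substitution and install them at the endogenous locus.

Second, she should compare wild type, both singles and the double together. The FLAG-tagged wild-type partner should be combined with each array allele, because a tag can mimic a binding mutation.

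Third, she should plate about 1,000 cells per genotype in each of three or four replicates and report uncertainty. For single frequencies a and b over negligible background, independence predicts a + b − ab, and epistasis predicts about max(a, b). When frequencies are low, failure to find a difference may not exclude additivity.

Fourth, if she also builds the six-repeat set and sees synergy, she should run both lengths side by side with these controls. Combining the partner mutation with six unsubstituted repeats will show whether shortening is enough. Synergy that vanishes at sixteen repeats would mean dropping the two-pathway claim.

Finally, she should interpret the native-length result with binding evidence and a second phenotype. Epistasis supports a shared pathway. Synergy makes separate contributions more plausible, though two partial-function alleles in one pathway can also produce it.

I would approve the project with the sixteen-repeat strains as its primary comparison.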